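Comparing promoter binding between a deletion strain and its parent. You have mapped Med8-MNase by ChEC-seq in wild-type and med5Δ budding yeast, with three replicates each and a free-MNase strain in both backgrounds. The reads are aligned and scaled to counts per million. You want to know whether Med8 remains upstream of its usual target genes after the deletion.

Check westerns and overlay the control tracks before dividing by free MNase. A deletion can change the control's expression and cutting despite depth scaling, and doubled control signal mimics halved binding. If protein levels or control tracks differ, calculate E = log2(U/T) within each library. U covers the 500 bp upstream of a gene's transcription start, and T covers 500 bp centered on its transcription end, which must be accessible and unbound in both strains. Compare E between genotypes. Score free MNase separately, never subtracting it. If it shifts equally, do not claim altered binding.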